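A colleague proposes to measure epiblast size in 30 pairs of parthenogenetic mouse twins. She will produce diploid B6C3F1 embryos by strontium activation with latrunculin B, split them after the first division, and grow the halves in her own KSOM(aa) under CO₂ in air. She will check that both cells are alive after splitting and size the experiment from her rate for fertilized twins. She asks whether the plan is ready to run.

The plan needs changing. Fertilized twins and intact parthenotes grow well in home-made KSOM(aa), whereas parthenote halves become blastocysts only erratically, for reasons still unknown. Her estimate is far too high, and the survival check won't warn her, since nearly all halves survive splitting.

She should try a commercial single-step human IVF medium against her own, using one activation batch, giving sisters the same medium and including intact parthenotes. She should count pairs yielding two, one or no blastocysts, switch unless hers does as well, and recalculate from complete pairs, allowing for activation, splitting and imaging losses.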